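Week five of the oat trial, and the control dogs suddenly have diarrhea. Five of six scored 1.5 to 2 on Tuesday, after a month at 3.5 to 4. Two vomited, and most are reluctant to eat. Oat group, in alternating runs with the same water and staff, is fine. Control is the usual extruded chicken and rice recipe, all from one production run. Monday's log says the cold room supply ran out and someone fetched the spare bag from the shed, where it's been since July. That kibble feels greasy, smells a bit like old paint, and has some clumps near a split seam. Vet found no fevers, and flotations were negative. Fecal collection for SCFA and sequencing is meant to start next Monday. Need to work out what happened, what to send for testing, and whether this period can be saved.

The shed bag is almost certainly responsible. Paint odor means rancid fat, and clumps suggest moisture and possibly mold.

- I'll quarantine it, document exposure, and switch to properly stored control, ideally the same run.
- I'll send clumps, loose kibble and any retained good food for peroxide value, hexanal, water activity, mold, Salmonella and mycotoxins, including aflatoxin and vomitoxin. Chemistry samples go frozen, culture samples unfrozen.
- The vet should check hydration and liver chemistry today, given possible aflatoxin. Jaundice, bleeding, lethargy or persistent vomiting is an emergency.

Monday's collection is off, since diarrhea distorts SCFA and microbiota. The period is probably salvageable if I delay both groups until controls have had two to three weeks of normal stools and intake. If they need antibiotics or recover slowly, I'll repeat it.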